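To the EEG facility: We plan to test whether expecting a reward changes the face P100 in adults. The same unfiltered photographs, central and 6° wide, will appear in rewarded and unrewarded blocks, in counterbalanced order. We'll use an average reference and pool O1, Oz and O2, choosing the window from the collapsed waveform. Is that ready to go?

You're merging sites and conditions, which can mislead when some contributions run opposite to the rest and cancel them. That can happen with small, central high-pass faces, which may turn all three of your electrodes negative while the collapsed waveform stays positive. Labs' results differ, so those studies should check polarity per condition, measure at PO7 and PO8, and allow a window beyond 140 ms if needed, presuming no order of size or timing.

However, that problem needs a stimulus that reverses the deflection. Both your conditions use identical unfiltered photographs, which give the ordinary positive occipital P100. Go ahead with your three-electrode average, and choose the window from the collapsed waveform as planned.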